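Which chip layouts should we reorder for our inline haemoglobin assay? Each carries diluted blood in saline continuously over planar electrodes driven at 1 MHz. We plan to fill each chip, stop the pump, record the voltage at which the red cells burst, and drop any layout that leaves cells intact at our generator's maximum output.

Rank the layouts with the pump running. Stationary red cells can settle on electrode centres and survive in a chip that lyses flowing cells. The evidence for this is thin, but your screen could discard a working layout.

Confirm that intact cells exit with the power off. Apply voltage and film both ends for about 20 seconds, looking for cells entering but none leaving. Keep the outlet well below 55 °C. Repeat across voltages and speeds, because faster flow needs more voltage. Reorder layouts that clear at the assay's speed and release the expected haemoglobin.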